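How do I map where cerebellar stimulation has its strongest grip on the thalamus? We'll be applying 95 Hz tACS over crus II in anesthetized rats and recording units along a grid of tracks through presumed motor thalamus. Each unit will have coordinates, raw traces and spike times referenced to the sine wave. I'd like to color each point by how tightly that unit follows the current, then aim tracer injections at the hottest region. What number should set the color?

Use the larger of |mean(exp(iθ))| and |mean(exp(2iθ))|, where θ are the unit's N spike phases. The first is the familiar phase-locking value, and alone it could paint strongly locked spots cold. At your frequency, responsive cells commonly fire in two clusters half a cycle apart, which offset each other until you double the angles.

As a practical cutoff, gray out units whose larger score does not exceed 4.2/√N. Where the doubled score sets the color, examine waveforms and leftover artifact by phase, and reclean and rescore any affected traces. Aim your injections using that map.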